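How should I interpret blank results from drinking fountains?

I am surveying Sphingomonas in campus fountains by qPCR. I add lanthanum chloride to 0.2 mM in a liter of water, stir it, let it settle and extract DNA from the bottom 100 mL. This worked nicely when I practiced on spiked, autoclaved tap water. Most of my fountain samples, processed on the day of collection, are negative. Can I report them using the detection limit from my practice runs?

Not yet. Lanthanum can collect bacteria well from autoclaved tap water and give no enrichment at all in untreated tap water, so your detection limit may be far too optimistic. Low alkalinity is the suspected cause, though it is unproven.

Resample, and dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) before adding your 0.2 mM lanthanum chloride. This usually improves capture greatly, which shifting the pH between 7 and 9 does not. Mix for 20 minutes, settle for 60, remove the top 900 mL and homogenize the rest.

First, though, spike unautoclaved fountain water with Sphingomonas and run replicates with 0, 10 and 20 mM added bicarbonate. Assay both layers, multiply each concentration by its volume, and divide the copies in the bottom layer by the total. A share near 10% means nothing was concentrated, while over 60% is a sensible target. Some species stay below half even with bicarbonate.

Then establish a new detection limit in that same water, since capture of sparse cells is uncertain.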